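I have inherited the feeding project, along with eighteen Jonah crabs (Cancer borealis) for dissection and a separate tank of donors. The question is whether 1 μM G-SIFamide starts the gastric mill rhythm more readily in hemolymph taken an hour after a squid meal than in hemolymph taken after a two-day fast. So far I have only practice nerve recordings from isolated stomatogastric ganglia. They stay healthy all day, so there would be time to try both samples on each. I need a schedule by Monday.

I should randomize nine ganglia to each hemolymph type and give each a single application of peptide in hemolymph. Pairing is tempting, but that application suppresses later gastric mill activation for hours despite washing. Whichever sample came second would look weak, and balancing the order would only dilute any difference. I wouldn't even notice, because the peptide would still speed up the pyloric rhythm.

After cutting descending inputs, I'll wait 30 minutes. Using a petroleum jelly well around the desheathed ganglion, I'll apply saline and then 1 μM peptide in saline, which causes no detectable desensitization. Next come 60–90 minutes of washing, hemolymph alone, and finally that hemolymph with fresh 1 μM peptide. Each incubation lasts 15 minutes.

My marker will be inferior cardiac bursts lasting at least a second, with pyloric interruptions and coordinated gastric neuron firing. Dorsal gastric timing is too variable to require alternation. I'll drop the first minute, score four 200-second segments, and compare groups using one rhythmic fraction per ganglion. The feeding effect itself is still uncertain.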